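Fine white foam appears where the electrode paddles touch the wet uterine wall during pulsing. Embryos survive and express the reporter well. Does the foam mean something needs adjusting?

No, a little white foam is normal. The current electrolyzes the saline, releasing tiny gas bubbles at the paddles. With good survival and expression, I'd keep your settings.

A few habits will keep delivery consistent:

- Wipe the paddles with saline-soaked gauze between embryos, because accumulated bubbles and protein increase resistance.
- Keep the uterus wet with warm, sterile PBS, and rinse off the foam before returning the horns.
- Rinse the electrodes in distilled water and dry them afterward to prevent salt crusts.

Sparking, browning or a white patch that won't rinse off would suggest a burn. In that case, check for dry contact or damaged paddles, confirm the pulse length, and try about 5 V less.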